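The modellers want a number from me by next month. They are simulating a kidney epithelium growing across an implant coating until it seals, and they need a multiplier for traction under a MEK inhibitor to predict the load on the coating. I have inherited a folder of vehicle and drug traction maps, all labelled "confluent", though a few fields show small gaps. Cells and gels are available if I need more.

A single multiplier assumes that the drug's effect stays the same as the sheet seals. But control traction can fall to roughly a third between 80% coverage and closure while inhibited cells stay in between. My multiplier would then be below one early and above one late. Averaging the folder could cancel those effects, and matching at one coverage could give the model the wrong direction for part of its run.

Here is what I need to do.

1. I will sort the old fields by coverage, keeping any with gaps apart from closed ones.
2. I will pilot seeding so that both groups reach about 80% and full closure with equal culture time and drug exposure. Treated cells may need heavier seeding. Intermediate coverages will locate any drop.
3. I will run the four main conditions together, starting with three gels each in three independent experiments.
4. For each field, I will record coverage, cells per area and T = sqrt(mean(tx² + ty²)), using the two traction components over cell-covered area. Reconstruction settings stay fixed.
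5. After averaging by gel and then experiment, I will calculate E = ln(T_drug / T_vehicle) per state, and E_closed − E_80% with a confidence interval across experiments.
6. I will plot absolute traction against coverage to see which group moves, and against density in case crowding contributes. I can call a response flat only if its interval is narrow and its traction exceeds noise.

If the effect depends on coverage, the modellers get both traction curves and exp(E) for each state. If only controls fall, I will explain that treated cells lack the drop at closure, so nobody codes it as extra contractility. If the difference is tightly bounded near zero, one multiplier will do over this range.

The evidence for reversal is thin and its mechanism unproven, so the size and threshold must come from our own cells.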